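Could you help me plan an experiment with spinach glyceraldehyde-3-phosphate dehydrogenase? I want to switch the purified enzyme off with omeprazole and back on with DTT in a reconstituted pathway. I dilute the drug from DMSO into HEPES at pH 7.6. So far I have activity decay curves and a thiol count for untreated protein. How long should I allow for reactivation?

Decay curves like yours arise as drug progressively modifies cysteines, and they look alike whichever bond forms. Acid-activated omeprazole makes disulfides that DTT cleaves. Your drug has seen no acid, so it may instead make a reduction-resistant bond, probably between cysteine sulfur and benzimidazole carbon 2. DTT would then halt the decline, but waiting longer would bring back neither activity nor thiols. The evidence is narrow, so test your enzyme as follows.

1. Control the pH history. Run unacidified and acid-activated drug side by side at the same final pH. The activated form is your better prospect for a switch.

2. At several excess drug concentrations, fit A(t) = A₀exp(−kt). The slope of k against concentration is the second-order constant, which lets you time the additions.

3. Do the decisive test. Give separate aliquots 5 mM DTT at around 75%, 50% and 20% remaining activity, and track a DTT-free reaction too. A flat trace means only that free drug was quenched, whereas reactivation must show a climb. The early addition helps separate stable adducts from gradual damage.

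4. Measure thiols before and after 15 minutes in 5 mM DTT. Spin out precipitate, desalt and redetermine protein. With Ellman's reagent in SDS and a 1 cm cuvette, divide ΔA412 by 13,600 times the molar monomer concentration. If thiols and activity return, a disulfide is likely. If only thiols return, suspect structural damage. If neither does, suspect a resistant adduct and abandon this switch.

5. Look for unfolding by circular dichroism and dissociation by size exclusion. Reduce a denatured sample to test for a buried disulfide.

6. Run tandem mass spectrometry after DTT, searching for benzimidazole-only and two-ring adducts. Calculate each shift yourself. Simple methoxybenzimidazolyl substitution predicts +146.05 Da, but the structure is unsettled. Finally, mutate the modified cysteines individually, because some may not affect activity.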